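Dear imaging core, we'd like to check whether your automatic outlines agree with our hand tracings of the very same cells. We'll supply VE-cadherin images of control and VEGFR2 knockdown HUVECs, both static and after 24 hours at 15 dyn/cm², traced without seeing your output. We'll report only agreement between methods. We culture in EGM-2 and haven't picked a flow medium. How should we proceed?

Tracer bias would be the obvious concern, but you will be blind to our outlines. Choosing a medium for convenience can also matter, since surroundings can change which proteins a response requires. VEGFR2 knockdown impairs HUVEC alignment and elongation in M199 yet, for unknown reasons, spares both in EBM-2 with 2% serum.

That misleads only someone inferring the receptor's role from differences between groups. You are comparing two measurements of each cell, whatever shape it takes, and your static samples already supply unaligned cells. Use your usual base, EBM-2, with 2% serum, switching four hours before flow. Send at least five fields per channel, and we'll compare angles and axis ratios cell by cell.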